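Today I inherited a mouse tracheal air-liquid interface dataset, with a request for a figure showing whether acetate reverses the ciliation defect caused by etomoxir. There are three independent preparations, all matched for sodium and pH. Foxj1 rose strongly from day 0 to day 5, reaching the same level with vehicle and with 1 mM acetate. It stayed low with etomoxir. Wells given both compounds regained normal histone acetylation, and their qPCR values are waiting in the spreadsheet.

These are the cells in which I would worry about the supplement. At 5 mM, pH-adjusted acetate or citrate can itself prevent airway differentiation, perhaps by restraining fatty acid oxidation, leaving no room for a rescue to show. That would call for titration and an independent test blocking SLC25A1 or ATP citrate lyase. Such blockade can reduce ciliation, but labs disagree, so anyone seeing no effect should verify depletion in their own cultures and try knockdown or BMS-303141.

Our dose is 1 mM, though, and those wells induced Foxj1 fully. That settles the concern, because a complete bypass is free to reach the vehicle level. The recovered histone acetylation also tells me that the supplement got where it was needed.

So I will read the combination at face value. On the log expression scale, I will divide its gain over etomoxir by the gap between vehicle and etomoxir, and plot all three preparations. Substantial recovery would favour a cytosolic acetyl-CoA shortage. A clear lack of recovery would weigh against it. The existing wells are enough for this figure.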